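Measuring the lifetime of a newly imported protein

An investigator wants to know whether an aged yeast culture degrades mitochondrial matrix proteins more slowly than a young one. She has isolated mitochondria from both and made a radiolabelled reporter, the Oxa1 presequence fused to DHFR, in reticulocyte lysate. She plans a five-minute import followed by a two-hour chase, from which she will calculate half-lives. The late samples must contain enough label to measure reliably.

A hasty experiment would fit half-lives to bands that fade into background, because the mitochondria were poorly loaded at the outset. The tempting way to improve loading, ammonium sulfate precipitation followed by 8 M urea, can make it worse with this reporter. The Oxa1 presequence binds the lysate co-chaperone TOMM34, which limits aggregation and promotes import, partly through Tom70. Losing such help probably outweighs the gain from unfolding DHFR.

The most important step is therefore to leave the reporter in undiluted lysate until it meets the mitochondria. Diluted a hundredfold in warm buffer alone, it can aggregate within minutes.

1. Prewarm mitochondria with intact Tom70, about 50 µg per time point, for ten minutes at 30°C in import buffer with 2 mM ATP and 2 mM NADH.
2. Add lysate last and mix promptly. In a pilot, increase it from 1% by volume and vary the mitochondria until loading plateaus.
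3. End the pulse by diluting tenfold in ice-cold 0.6 M sorbitol, 20 mM HEPES-KOH, pH 7.4.
4. Remove external reporter with proteinase K, 100 µg/ml for 30 minutes on ice, then add PMSF and wash. A parallel import without membrane potential reveals folded DHFR that merely resists digestion.
5. Resuspend in warm, energised buffer and sample through the chase. Divide each background-corrected mature signal by its value at time zero. If decay is exponential, plot the natural logarithm of this fraction against time. The slope is −k, and the half-life is 0.693/k.

Evidence for the loading advice covers only a few fusions, so the pilot should include a denatured portion of the same translation. Use whichever gives more protected mature signal for both cultures. Record loading efficiency as that signal divided by total input, multiplied by the ratio of precursor to mature methionines. If the chase shows little decay, report a lower limit for the half-life.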